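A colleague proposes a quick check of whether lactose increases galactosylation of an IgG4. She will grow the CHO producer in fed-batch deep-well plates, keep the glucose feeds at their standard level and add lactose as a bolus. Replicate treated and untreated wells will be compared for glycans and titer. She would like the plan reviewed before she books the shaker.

The design is a fair test. With galactose or L-fucose, I would ask her to compare the bolus with replacing part of the glucose feed, since those sugars can look inactive on top of full glucose, and mixed results across labs make a local check necessary. Her sugar is lactose, however, which raises galactosylation about equally by either route in plates. Replacement wells would add little. She should book the shaker, run the plan as written and confirm any hit in bioreactors with the production line.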